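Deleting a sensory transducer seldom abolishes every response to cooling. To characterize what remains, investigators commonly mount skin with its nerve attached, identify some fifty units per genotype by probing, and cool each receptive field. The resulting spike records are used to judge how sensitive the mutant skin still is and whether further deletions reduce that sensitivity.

Such samples describe common fibers adequately. However, a class absent from n units may still represent about 3/n of the population. Rare, strongly responding fibers can therefore go unrecorded despite being mechanosensitive, so that residual sensitivity appears low and different genotypes appear equivalent.

Conduct an additional cold search, with similar effort in each genotype. Maintain the skin at 33–35°C, since cooler baths can obscure sensitive fibers. Guide ice slowly above the corium without touching, isolate brisk responders, and rewarm them before controlled cooling. Report these units separately, and estimate prevalence exclusively from the probed sample.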